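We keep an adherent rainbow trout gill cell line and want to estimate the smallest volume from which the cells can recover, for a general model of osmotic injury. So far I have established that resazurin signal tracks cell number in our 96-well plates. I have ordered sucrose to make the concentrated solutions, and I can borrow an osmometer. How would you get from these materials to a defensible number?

The customary design uses sucrose alone to avoid ionic injury, but it assumes that the sugar does nothing except remove water. One curve cannot test that assumption. Attached endothelial cells can suffer more in sucrose than in NaCl at the same nominal osmolality. The evidence is limited and inconsistent across laboratories, so find out how gill cells respond by testing both.

First, supplement an isotonic HEPES saline containing calcium and magnesium to give paired solutions at 500, 1000 and so on up to 4000 mOsm/kg. A sucrose molality of m contributes approximately m(1 + 0.095m) Osm/kg. NaCl contributes 1.85m when dilute and nearer 2.0m when concentrated. From a 300 mOsm/kg base, the 2000 level requires around 510 g sucrose or 53 g salt per kilogram of water. Use that osmometer to confirm each pair.

Next, measure resazurin reduction in every well. Give the two sets simultaneous 15-minute exposures at your normal growth temperature, rinse back to isotonic, and allow 24 hours in medium before measuring again. Put isotonic controls through every rinse too. Calculate Y as (final/initial for the treated well)/(final/initial for controls).

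Then describe each set with Y = A + (1 − A)/(1 + (ΔM/B)^C). The variable ΔM is the rise above isotonic, while the fitted A, B and C give the floor, midpoint and steepness. Similar curves favour a volume explanation. Different curves suggest another contribution, so revisit the osmolalities and look for missing cells. Stripping by viscous washes and salt entry are possible explanations, but neither is proven.

Finally, select an osmolality short of any appreciable decline with the more harmful solute. Report isotonic osmolality over that value as a conservative minimum fraction of osmotically active volume, show both curves, and verify it under the conditions you intend to model.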